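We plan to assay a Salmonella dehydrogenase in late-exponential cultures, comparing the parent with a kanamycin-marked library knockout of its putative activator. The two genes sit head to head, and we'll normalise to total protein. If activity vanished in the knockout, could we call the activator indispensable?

You would be assuming that one alteration does only one thing. When it disables something else as well, the intended loss gets all the blame. In the signalling protein GEF-H1, replacing one residue can increase inhibitory phosphorylation elsewhere, making a dispensable residue seem essential for binding.

Your second casualty could be the dehydrogenase gene next door. Clipping it would make the activator look indispensable even if it did nothing.

That's only a suspicion for your strain, but the E. coli Keio ΔyqhC strain does lack the start of its neighbouring target, yqhD, and cannot measure regulation. Find your construction primers' homology arms in the parent genome, or sequence both cassette junctions. If the missing stretch reaches the dehydrogenase gene or its promoter, build a narrower deletion inside the activator gene and assay that.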